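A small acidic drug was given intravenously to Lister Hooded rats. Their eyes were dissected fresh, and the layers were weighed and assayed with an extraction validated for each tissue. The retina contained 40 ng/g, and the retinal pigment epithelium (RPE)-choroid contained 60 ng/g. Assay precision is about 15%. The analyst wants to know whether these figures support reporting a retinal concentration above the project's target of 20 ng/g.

Begin with what goes into the tube. A dissected retina is mostly retina, plus a little adhering RPE-choroid.

1. Let the sample have mass m, of which a fraction f is RPE-choroid. Call the true retinal concentration C and the RPE-choroid concentration P.
2. The retinal portion supplies m(1 − f)C of drug, and the adhering portion supplies mfP.
3. Adding these and dividing by m gives the measured concentration, M = (1 − f)C + fP.
4. Define R = P/C and divide by C. This gives M/C = 1 + f(R − 1).
5. The relative error is therefore f(R − 1). A small amount of carryover matters only when the neighbouring layer is far richer in drug.

Melanin binding can create that condition. With R = 100 and f = 0.01, the reading is almost twice the truth. One then reduces f by sampling the fluids in situ and fixing the eye for 90 minutes in 10% neutral buffered formalin, after which the retina detaches more cleanly.

These rats are pigmented, but their RPE-choroid reads only 1.5 times as high as their retina. To see whether carryover could be concealing a much larger ratio, continue the calculation.

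6. Rearrange step 3 to obtain C = (M − fP)/(1 − f).
7. For 1% carryover, C = (40 − 0.6)/0.99, or 39.8 ng/g.
8. For a generous 10%, which would leave the retina visibly dark, C = (40 − 6)/0.90, or 37.8 ng/g.
9. Even that case makes the reading only about 6% high, well within assay precision.

There is no concentrated store of drug beside this retina, so fresh dissection is adequate. Fixation would require its own recovery check while removing a negligible error. Report 40 ng/g with the usual uncertainty, and conclude that the retina is above target at this sampling time.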